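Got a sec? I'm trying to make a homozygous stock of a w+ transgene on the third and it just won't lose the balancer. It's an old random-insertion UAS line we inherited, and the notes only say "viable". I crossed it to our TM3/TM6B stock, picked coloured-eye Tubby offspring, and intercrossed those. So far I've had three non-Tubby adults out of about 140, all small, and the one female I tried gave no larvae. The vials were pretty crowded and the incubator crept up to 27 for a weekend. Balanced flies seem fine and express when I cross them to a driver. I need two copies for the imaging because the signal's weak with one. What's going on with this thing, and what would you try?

That chromosome is almost certainly semi-lethal when homozygous, from the insertion itself or a linked mutation picked up over the years. You'd expect about 47 non-Tubby flies out of 140, and crowding and heat are unlikely to explain that whole gap.

- Repeat once, uncrowded at 25°C, and test any homozygotes of each sex against wild-type mates. One female doesn't establish sterility.
- Meanwhile, outcross unbalanced carrier females to w1118 for three to five generations, then balance about ten separate lines. Healthy homozygotes point to a linked mutation, while continued failure suggests the insertion. If eye shades split among flies of the same age and sex, you may have two insertions, so keep a line of each shade and test it with your driver.

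For imaging sooner, keep the stock balanced and try two driver copies, raising the cross at 28 to 29°C, or antibody staining if you use fixed tissue. Failing that, combine it with an independent insertion of the same construct.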